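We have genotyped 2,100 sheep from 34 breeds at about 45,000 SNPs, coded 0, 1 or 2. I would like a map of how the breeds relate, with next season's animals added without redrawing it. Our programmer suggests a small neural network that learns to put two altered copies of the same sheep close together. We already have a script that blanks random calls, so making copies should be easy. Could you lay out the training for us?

Make the copies mainly by flipping alleles, with nothing to tell the network which calls changed. With distinct breeds, blanking alone can leave roughly four times the classification error on new animals, and blanking more heavily will not repair that. The likely reason, still untested, is that the surviving calls form an exact fingerprint of each sheep. Flipping forces the network to tolerate differences like those between relatives.

1. Set aside some sheep from every breed for evaluation.
2. For each copy in each batch, draw a flipping rate and a separate masking rate, both uniformly from 0 to 0.99. These need not resemble real error rates.
3. Flip each marker with the drawn probability. A 0 or 2 becomes 1, and a 1 becomes 0 or 2 with equal chance.
4. Then run your blanking script at the masking rate, and one-hot encode 0, 1, 2 and missing.
5. Use two convolutional and three dense layers, ending in three outputs normalized to unit length.
6. Call the outputs for one sheep's copies a and p, and the output for another sheep n. For each such triple, subtract (a+p+2n)/4 and divide all three vectors by the largest resulting length. Minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]), summing over the other sheep.
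7. Pass unaltered genotypes, including next season's, through the trained network and plot the sphere with an equal-area projection.

The evidence for the size of the benefit is narrow, so cross flipping and masking maxima of 0, 0.5 and 0.99 over several seeds. Classify the reserved sheep by their three nearest training neighbors, treating gaps of about one percentage point as unresolved. Finally, divide them into groups, hide a shared 20% of markers within each group, and confirm that they do not cluster by what is missing.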